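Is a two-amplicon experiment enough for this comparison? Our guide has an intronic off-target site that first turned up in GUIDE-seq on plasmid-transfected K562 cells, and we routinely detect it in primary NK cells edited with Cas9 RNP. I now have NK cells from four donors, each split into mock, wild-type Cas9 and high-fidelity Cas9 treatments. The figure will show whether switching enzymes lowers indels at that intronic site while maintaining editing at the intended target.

Most people would just sequence the target and the intronic site in every sample, and that is correct here.

A cell-line hit list becomes inadequate when you use it to claim overall specificity in primary cells. They may be edited at places the screen missed, which is why such claims need a panel that also includes homology predictions. Your figure concerns one named site, already known to be edited in NK cells. An undiscovered site elsewhere would not change that measurement.

Amplify both loci from equal amounts of DNA, with enough input and depth to resolve the reduction you care about. Calculate the fraction of reads carrying indels around each cut, using each donor's mock to establish background. Compare the enzymes within donors and plot all four pairs, with on-target editing alongside so readers can see whether the enzyme simply cut less everywhere.

If the intronic signal falls to background, report it as below your stated detection limit, and name the locus in the caption.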